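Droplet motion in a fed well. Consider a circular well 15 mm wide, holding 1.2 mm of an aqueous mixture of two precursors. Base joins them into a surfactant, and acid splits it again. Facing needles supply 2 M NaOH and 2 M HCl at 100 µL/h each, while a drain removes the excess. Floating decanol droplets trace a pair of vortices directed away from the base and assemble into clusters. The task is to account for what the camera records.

Although the pattern resembles Marangoni flow, the feeds alone can generate it. Their densities differ by about 50 kg/m³. For depth h, width L and viscosity μ, the buoyant speed Δρgh³/(48μL) is about 1 mm/s before dilution. Pumping at rate Q supplies only Q/(hL), or 1 to 2 µm/s. Simple direction rules cannot exclude buoyancy in a drained, round well.

The decisive procedure is to withhold each precursor in turn while changing nothing else. Measure circulation by particle image velocimetry over roughly two minutes, and record clustering as a separate outcome. Vortices present under both omissions do not depend on the product. Clusters found only in the complete mixture do. Thus one video can contain two effects with different causes. A difference in vortex speed may still indicate some surfactant contribution.

Surviving vortices do not prove buoyancy, because heat and salt gradients also survive. Reverse the density contrast with an additive of low surface activity and see whether the flow weakens or turns around. These concerns diminish with dilute feeds or much thinner films.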